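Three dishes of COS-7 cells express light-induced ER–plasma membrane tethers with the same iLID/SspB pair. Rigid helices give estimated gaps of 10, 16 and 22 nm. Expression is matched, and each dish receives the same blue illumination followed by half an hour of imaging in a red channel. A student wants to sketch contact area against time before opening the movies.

1. How should the curves differ? The 22 nm curve rises soonest, falls most slowly and ends highest, even after peak normalization. Its contacts also grow largest. The 10 nm tether reverses best.

2. Shouldn't the shortest tether hold longest by concentrating its partners? That reasoning predicts the wrong order. Greater reach may engage more tethers, although this mechanism is unproven.

3. How should recovery be compared? Fit A(t) = P + (A_peak − P)exp(−k_off·t) with the plateau P free. Report ln2/k_off and the fraction remaining above baseline A₀, (P − A₀)/(A_peak − A₀). Expect both to increase with length.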